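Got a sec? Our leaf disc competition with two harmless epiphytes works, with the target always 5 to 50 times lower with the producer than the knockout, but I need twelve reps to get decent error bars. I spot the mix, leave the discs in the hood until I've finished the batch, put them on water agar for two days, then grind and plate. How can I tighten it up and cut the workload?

My best bet is uneven drying. The first discs sit in the hood much longer than the last, which changes both survival and leaf condition. Spot in small batches, give every disc the same timed spell in the hood, and alternate producer and knockout. Start near your current average, because drying may contribute to the effect: it releases the bacteriocin syringacin M, probably from dying producers, suppressing the target during regrowth. That may not apply to your pair, so compare a short and a long dry, each with producer and knockout, before cutting the time.

Leaf variation is the next suspect. Punch discs from leaves of similar age, avoid major veins, keep the same side up, and give each leaf both treatments so you can compare within leaves. Use washed, OD-matched cells, and vortex the mix regularly while spotting.

If your markers allow it, count both strains from each disc and analyse the log ratio, which cancels much of the variation in colonisation and recovery. Keep the absolute target counts too, also on a log scale, since raw CFU error bars will look awful even for a good experiment.

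To save work, bead beat each disc in 500 µL of buffer for a fixed time, checking once that viability holds. Dilute in a 96-well plate with a multichannel and plate 10 µL spots.

Next time, try six pairs and record leaf and spotting order. A trend with order implicates handling, while differences between leaves mean pairing will help. If scatter persists, pool three discs per tube. With your effect size, four pairs on each of three days should be plenty.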